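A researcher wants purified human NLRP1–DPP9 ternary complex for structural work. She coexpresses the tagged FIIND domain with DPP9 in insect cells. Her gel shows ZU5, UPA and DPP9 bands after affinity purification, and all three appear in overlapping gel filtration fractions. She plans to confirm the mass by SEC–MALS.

Question 1. What mass should she expect, and why?

She should expect about 190–200 kDa, which is DPP9 dimer alone. Cleavage leaves ZU5 and UPA firmly paired, so the extra free UPA needed for ternary assembly is scarce. Her bands reflect binary binding, with occupancy F/(Kd + F). If free FIIND, F, falls to 0.5 µM and Kd is 3 µM, only about 15% of sites stay filled.

Question 2. What should she change?

She should coexpress UPA as its own construct, with SUMO attached directly to residue 1213. Endogenous proteases then expose the N-terminus that enters DPP9's active site. Improving FIIND cleavage would not help, because release normally depends on degradation of NLRP1's N-terminal portion.

Question 3. How can she tell whether it worked?

She should inject preparations with and without SUMO–UPA at 0.5–1 mg/ml and fit each part of any double peak separately. A UPA-dependent leading species near 250–265 kDa is consistent with one FIIND and one UPA per dimer. Other groups report mixed outcomes, making this check essential.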